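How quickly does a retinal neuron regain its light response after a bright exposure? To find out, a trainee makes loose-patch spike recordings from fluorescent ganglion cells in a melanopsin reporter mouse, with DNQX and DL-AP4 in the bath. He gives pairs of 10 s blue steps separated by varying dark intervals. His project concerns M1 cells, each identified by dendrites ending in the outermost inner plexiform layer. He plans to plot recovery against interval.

**1. What would most people try first, and when does it fail?**

They would count spikes under blockade. That fails in surveys of all melanopsin types, because weak currents may never trigger spikes alone. Those surveys should also accept cells showing a late, but no matching onset, preference for melanopsin-rich light in a prior drug-free comparison of cone-matched, rod-saturating spectra. Reports on that test conflict, so users should verify it in knockouts.

**2. Is the extra test needed here?**

No, because he studies only anatomically identified M1 cells, whose strong currents can drive spikes unaided. Missing other types costs him nothing, and additional bright steps would disturb the recovery he is measuring.

**3. What should he do next?**

He should continue as planned, confirming that fast synaptic flash responses are gone and allowing full dark recovery between pairs. He should choose an intensity that avoids depolarization block, divide the second baseline-subtracted spike count by the first, and plot that ratio against the interval for each cell.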